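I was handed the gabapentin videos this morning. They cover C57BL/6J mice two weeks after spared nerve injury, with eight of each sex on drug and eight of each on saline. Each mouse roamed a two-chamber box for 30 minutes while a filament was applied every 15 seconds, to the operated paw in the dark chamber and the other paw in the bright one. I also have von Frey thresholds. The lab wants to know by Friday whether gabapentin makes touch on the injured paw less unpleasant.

My first impulse is to compare time in light between drug and saline with the sexes combined. But that assumes saline mice of both sexes learned to leave the dark. Females can fail to do so under conditions that work for males, while their totals look much the same. Gabapentin would then have nothing to reduce in half my animals, and I would lose about half of any real effect. I will fix the plan before looking.

1. I will calculate percent time in light in six five-minute bins and plot every mouse by sex and treatment. I will avoid cumulative curves, whose points are strongly autocorrelated.

2. Each mouse gets a shift, equal to bin six minus bin one, to separate learning from initial preference.

3. I will fit a repeated-measures mixed model with treatment, sex, bin and their interactions. A sex-by-bin interaction would warn against pooling, though its absence means little with eight per group.

4. The deciding step is to inspect saline males and saline females separately. Do they prefer the dark overall and move increasingly into the light? I need the mean shift, its confidence interval and the number that rise.

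5. If either sex fails, I will show its data and write "inconclusive" for gabapentin. I will pool only if both pass and behave alike.

6. Wherever the test worked, I will estimate gabapentin shift minus saline shift with an interval. A negative difference indicates less avoidance. A significant rise in saline mice alone would not establish it.

7. I will check crossings for sedation, remembering that they can track time in light. The thresholds may show relief even where avoidance failed, and sensory relief could also explain reduced avoidance.

The evidence for female failure is limited, so ours may do fine. If they don't, I cannot infer that they hurt less. I would propose piloting stronger or more frequent stimulation, with sham and unstimulated controls, and sizing the repeat from that pilot's variability.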